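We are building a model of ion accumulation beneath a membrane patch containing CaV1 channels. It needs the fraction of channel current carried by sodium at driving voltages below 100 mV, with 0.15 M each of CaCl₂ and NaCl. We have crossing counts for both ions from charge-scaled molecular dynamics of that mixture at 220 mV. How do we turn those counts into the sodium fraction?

Converting these counts directly could overstate the sodium fraction more than tenfold.

In time t, the crossings carry currents of 2eN(Ca)/t and eN(Na)/t. Writing R = N(Ca)/N(Na), the sodium fraction is therefore 1/(2R + 1).

Voltage would cancel from R only if it multiplied both crossing rates equally. However, calcium advances by knocking resident calcium through the filter, while sodium must bypass those residents. An extra 100 mV supplies about 10 kJ/mol per elementary charge, plausibly enough to undermine this block, although the mechanism is unsettled. R can fall from tens near 100 mV to around one at 200 mV. By the formula, R = 30 means under 2% sodium current, whereas R = 1 means a third.

You therefore need R at your model's voltage. Set the input field to E = V/(fLz), where f is the charge-scaling factor and Lz is the box height, with V at 100 mV or less. Collect tens of microseconds across replicates, then carry the counting interval for R through 1/(2R + 1). Label any extension to lower voltages as extrapolation.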